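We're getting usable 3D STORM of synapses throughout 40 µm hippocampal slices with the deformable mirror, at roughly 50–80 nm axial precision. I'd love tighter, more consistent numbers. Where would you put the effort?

I'd put it into reducing background, which usually limits precision in slices. Shrink the illuminated area, use inclined illumination where depth allows, and drive fluorophores above and below focus dark before recording. Fresh buffer and sparse blinking help too.

Next, match the buffer's refractive index to the tissue and objective as closely as blinking allows, and optimise the mirror at each depth. If you use astigmatism with an oil objective, increase it with depth, since residual spherical aberration costs z sensitivity that recalibration cannot recover. Simulate the PSF to find amplitudes that keep the calibration curve constant.

To prioritise, plot photons, background and precision against depth. Widening spots with falling photon counts point to aberrations, high background with sharp spots to illumination, and z worsening faster than xy to weak astigmatism. Check precision from repeated localisations of single molecules, since fitted estimates flatter.

Your numbers are already respectable, and 40 to 50 nm is a sensible target. If you don't need the full thickness, stay within the first 10 to 15 µm.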